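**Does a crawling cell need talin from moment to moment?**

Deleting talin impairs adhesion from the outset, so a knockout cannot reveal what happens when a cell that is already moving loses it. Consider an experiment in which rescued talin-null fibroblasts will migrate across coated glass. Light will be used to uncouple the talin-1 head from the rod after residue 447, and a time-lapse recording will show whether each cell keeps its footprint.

The obvious design inserts a photocleavable protein such as PhoCl or PhoCl2c, but at this position neither collapses fibroblasts, even with minutes of intense 405 nm illumination. A necessary connection can thus appear redundant. The noncovalent AsLOV2-Zdk2 pair, under far weaker blue pulses, collapses many cells in tens of seconds. Its V416L variant is preferred because it collapses more cells than wild type, probably by rebinding more slowly between pulses.

Two chains are expressed in null cells: talin head–mCherry–AsLOV2(V416L) and Zdk2–YPet–talin rod. Function in darkness must depend on having both. Repeated 458 nm pulses are then applied, with about 3.2 mW/cm² and four scan iterations as the starting dose. Cells carrying light-insensitive AsLOV2 receive the same treatment, and any response in them calls for less light.

Footprint and fluorescence are compared with baseline and unlit regions using 514 and 561 nm excitation, because 488 nm itself promotes dissociation. Separating colors signal release, although released chains may still overlap.

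Use V416L for this experiment, and regard a linkage as redundant only after verifying its release and challenging the cell mechanically.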